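Dear student,

A few days in a refrigerator can strip a respiratory syncytial virus preparation of most of the original form of its surface protein F. The protein refolds spontaneously, although an antibody that recognises both shapes still finds plenty. People who need the original shape must use the material fresh or fix it promptly.

Something similar troubles an assay in yeast membranes, where an enzyme attaches fatty acids to coenzyme A. The yeast's own enzymes quickly split the product made from ricinoleate, so the preferred substrate looks disfavoured. In both cases, what gets measured has gone on reacting since the moment of interest. Now consider your plan.

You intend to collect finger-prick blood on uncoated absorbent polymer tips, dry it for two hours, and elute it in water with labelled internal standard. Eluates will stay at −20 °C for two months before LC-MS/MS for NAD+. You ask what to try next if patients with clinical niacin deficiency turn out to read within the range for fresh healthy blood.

Before recruiting more patients, examine those two months. Your freezer corresponds to the virus's refrigerator, and eluted blood enzymes may do unwanted work as the yeast's do. The direction, however, cannot be borrowed from either example. On paper cards NAD+ declines, yet in their water eluates it can increase about 1.5- to 2.7-fold even at −20 °C, probably through enzymatic conversion of related metabolites. If your tips behave likewise, those normal readings would not exclude deficiency.

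I would collect again from patients and healthy donors and divide each fresh eluate into three. Measure one portion immediately, freeze one as it is, and freeze the third with two volumes of acetonitrile. If I am right, only the water portion should rise over two months. Adopt the solvent step if it holds dilution-corrected values within 85–115% of fresh ones. Adding it to old eluates will undo nothing, so replace those samples.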